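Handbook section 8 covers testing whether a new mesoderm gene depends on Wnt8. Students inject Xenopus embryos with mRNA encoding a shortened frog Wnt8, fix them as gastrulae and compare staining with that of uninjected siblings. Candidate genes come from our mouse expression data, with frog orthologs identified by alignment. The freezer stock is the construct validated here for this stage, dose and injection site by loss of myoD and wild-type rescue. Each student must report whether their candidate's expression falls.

Use the stock construct as it is. Comparing nearby truncations becomes necessary when an inhibitor is rebuilt from another species' Wnt, because the aligned endpoint may yield little protein or weak inhibition. Here only the candidate genes come from another species. The inhibitor is unchanged and already validated under these conditions.

1. Transcribe from the verified stock and check RNA integrity, because degraded RNA can mimic a negative result.

2. Inject the recorded dose at the recorded site, since the validation applies to those conditions. Include a lineage tracer to identify missed injections.

3. Raise controls from the same clutch and fix them at the same stage, because mesodermal expression changes quickly.

4. Stain some embryos for myoD. Its reduction confirms that the day's injections inhibited signaling.

5. Score the candidate blind as reduced, unchanged or expanded, so that opposite responses stay distinct.

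6. Repeat with independent clutches to allow for variation between females. Report a consistent reduction as evidence of dependence on Wnt signaling, which may be indirect.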